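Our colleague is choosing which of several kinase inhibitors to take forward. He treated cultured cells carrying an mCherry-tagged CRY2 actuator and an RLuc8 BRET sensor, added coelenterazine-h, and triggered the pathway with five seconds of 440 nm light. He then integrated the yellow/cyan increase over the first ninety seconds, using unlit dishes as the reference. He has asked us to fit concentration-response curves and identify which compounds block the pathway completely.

These ratios arise from luciferase emission shared between a cyan donor and a yellow acceptor, so anything that preferentially dims cyan looks like kinase activity. Light near 440 nm can do that to RLuc8/coelenterazine-h for up to about two minutes, covering his entire integration window. A complete inhibitor could therefore appear partial, and unlit dishes would give no warning.

Before fitting, he should repeat the measurement with one 100 ms pulse at 490 nm, filtered to exclude 440 nm. He should focus using mCherry, start around 55 µW/cm², and keep the lowest dose that reliably recruits the tag to the membrane.

Because this setting has limited validation, sensor-only cells with substrate must receive that pulse too and show a flat ratio. He should examine both channels, remembering that true signaling also lowers cyan.

To assess the existing data, he can give those control cells the original exposure and exclude frames until they recover. If that removes his whole window, these integrals cannot tell us which compounds block completely.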